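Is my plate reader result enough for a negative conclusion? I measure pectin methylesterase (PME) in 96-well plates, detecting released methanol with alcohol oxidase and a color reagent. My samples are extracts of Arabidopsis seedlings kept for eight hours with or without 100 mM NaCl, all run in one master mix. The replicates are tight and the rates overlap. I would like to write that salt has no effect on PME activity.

You can only write that extractable activity is unchanged. Salt seems to make existing PME work faster without increasing its amount, and your master mix gives both groups the same ionic surroundings.

Make the reaction mix your variable, just as you would supplement the gel in a halo assay. Prepare three or more independent extracts using 500 mM KCl, with no NaCl. Divide each among wells containing a range of added NaCl, including zero and 100 mM, and match protein and extraction buffer volume throughout. Count any sodium already in your buffer. Run boiled blanks and methanol standards at every concentration, since salt might affect detection. Then compare rates within each extract.

Next, find out whether the seedlings' pectin lost methyl esters. Dot-blot hot-water extracts of alcohol-insoluble residue at 5 µg sugar per spot, and probe with 2F4 and JIM5. Include a 24-hour treatment, with and without the PME inhibitor epigallocatechin gallate.

Faster rates in salted wells, plus a wall signal increase that the inhibitor weakens, would support activation, although the evidence for it inside the plant remains indirect.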